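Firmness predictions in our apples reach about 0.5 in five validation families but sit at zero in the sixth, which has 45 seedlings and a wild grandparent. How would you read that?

I'd read it as probably a real drop in accuracy, measured very imprecisely. With 45 seedlings, a correlation of zero has a 95% interval of about 0.3 either way, so 0.5 is unlikely but a modest 0.2 is quite possible.

The wild grandparent is the leading explanation. About a quarter of each seedling's genome is expected to be wild, and those segments may carry firmness alleles that markers trained on domestic apples don't track. Next, the family may have little genetic variation to predict, or noisy measurements, since small fruit and misjudged maturity both upset penetrometer readings.

Start by plotting observed against predicted firmness beside the other families, and compare repeatability across harvests or years. A wide, repeatable spread that the model misses points to untracked alleles. A narrow spread suggests little to predict, while poor repeatability calls for remeasuring at a matched starch index. Check Mendelian errors too, which can expose wrong parentage or poor calls on wild haplotypes.

For now, select within this family on phenotype and keep using predictions in the other five. If the wild line matters to your programme, add these seedlings and their relatives to training, aiming for 100 or more. Denser markers alone are unlikely to help.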